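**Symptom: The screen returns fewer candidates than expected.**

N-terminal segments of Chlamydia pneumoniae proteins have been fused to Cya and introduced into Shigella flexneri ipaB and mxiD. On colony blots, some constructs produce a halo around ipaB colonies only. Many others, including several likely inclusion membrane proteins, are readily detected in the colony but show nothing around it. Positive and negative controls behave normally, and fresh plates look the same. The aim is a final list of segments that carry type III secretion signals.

**Likely cause:** Colony blots miss some secreted fusions, and neither good expression nor working controls rule this out. With a list rich in true substrates, stopping at the plate may cost roughly a third of the detectable signals. That estimate rests on limited evidence, and your own retest will show the loss for your set.

**Remedy:**

1. Keep the ipaB-only halos as positives. Retest every other construct in liquid, including those without the faintest halo. This step matters most.
2. Harvest exponential cultures of both strains, and separate pellet from supernatant.
3. Concentrate the supernatant about 25-fold relative to the pellet. Immunoblot both for Cya, including known secreted and non-secreted fusions.
4. Reprobe each construct. Finding cAMP receptor protein only in the pellet excludes lysis, and finding IpaD in the ipaB supernatant shows that the transformant secretes.
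5. Measure unsaturated bands and calculate the secreted fraction, (S/c)/(S/c + P). S is the supernatant intensity, P is the pellet intensity, and c is how many times more culture the supernatant lane represents. Compare the result with your reference fusions, because no validated cutoff exists. Do not score by visibility, since a very abundant fusion can leave a trace in concentrated supernatant without having a signal.

**Scoring:** Enter "signal" if a clear share leaves ipaB but not mxiD. Enter "no signal" if an expressed fusion is missing from the supernatant, or shows only a trace despite very high expression. Enter "unresolved" if expression or a control fails, or if mxiD releases it too. State the assay behind each entry.

**If a likely candidate stays negative:** Check its start codon and orthologs, since you may have fused the wrong segment. The fusion may also present its signal badly. Prediction software misses real signals and cannot settle the matter.

**Before reporting positives:** Gauge false positives with fusions from cytosolic C. pneumoniae proteins. Recognition by Shigella does not demonstrate delivery into host cells.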